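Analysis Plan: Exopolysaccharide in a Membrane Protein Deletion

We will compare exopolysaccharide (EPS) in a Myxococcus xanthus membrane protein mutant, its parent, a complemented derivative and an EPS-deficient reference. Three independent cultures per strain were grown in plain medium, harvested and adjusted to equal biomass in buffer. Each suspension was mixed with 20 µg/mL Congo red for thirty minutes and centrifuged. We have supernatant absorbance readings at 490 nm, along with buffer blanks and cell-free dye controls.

Congo red can distort an EPS comparison when strains must grow in its presence. An envelope mutant may then produce less biomass and look deficient despite making EPS normally. Here, growth ended and biomass was matched before any dye was added. Growth inhibition cannot account for a difference in these readings, so the standard binding analysis applies, without additional survival measurements.

After subtracting the buffer blank, we will calculate the fraction bound as one minus the ratio of sample absorbance to cell-free dye absorbance. Each culture will count as one replicate. We will plot all values and report the mutant's difference from the parent with a 95% confidence interval. The EPS-deficient reference will show the level of background binding.

Lower binding in the mutant, restored in the complemented derivative, will be interpreted as evidence that the deletion reduces cell-associated EPS as measured by this assay. Similar binding will be reported as no detectable difference, with the interval showing how large a change could have been missed.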